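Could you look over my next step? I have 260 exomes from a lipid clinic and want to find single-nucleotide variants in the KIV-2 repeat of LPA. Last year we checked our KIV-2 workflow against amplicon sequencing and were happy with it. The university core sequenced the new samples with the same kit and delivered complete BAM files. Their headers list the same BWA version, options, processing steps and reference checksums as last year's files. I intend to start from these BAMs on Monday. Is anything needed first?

Go ahead with the delivered BAMs. Remapping is needed when the genome alignment comes from a different or unknown pipeline, even a supposedly equivalent one. That alignment decides which reads land in KIV-2 and which land in neighboring kringles, and later realignment to one repeat unit cannot undo the choice. Your headers, however, confirm the software, version, options and reference that you validated, so remapping would only repeat work already done. Extract the KIV-2 reads with your established regions, realign them to one unit, and call variants as you did last year.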